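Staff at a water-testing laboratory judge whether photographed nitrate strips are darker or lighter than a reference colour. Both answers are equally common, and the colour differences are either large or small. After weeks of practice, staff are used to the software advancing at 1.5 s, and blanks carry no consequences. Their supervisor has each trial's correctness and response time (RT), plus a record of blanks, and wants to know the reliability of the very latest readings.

**1. Which calculation matters most?**

Estimate accuracy at 1.5 s itself, because the slowest bin includes earlier, better readings. For each person and difficulty, fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where p is the probability correct. Hold b1 ≥ 0 and grid-search a to minimize squared error. Insert RT = 1.5 and report the group confidence interval.

**2. What should the supervisor anticipate, and why?**

Accuracy may descend steadily to about chance, even for large colour differences, with almost no blanks. A familiar time limit can shrink the evidence people require as each trial proceeds. Assuming a constant requirement predicts a plateau, perhaps 20 percentage points too optimistic.

**3. How would you establish that this applies here?**

The evidence concerns motion judgements and is inconsistent between labs, so strips need checking. Look for a steep decline, a near-chance endpoint and rare blanks jointly, since variable evidence quality alone would approach chance only with many blanks. Confirm a smooth RT tail, and make sure the regression does not also reach chance on simulated fixed-bound data.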